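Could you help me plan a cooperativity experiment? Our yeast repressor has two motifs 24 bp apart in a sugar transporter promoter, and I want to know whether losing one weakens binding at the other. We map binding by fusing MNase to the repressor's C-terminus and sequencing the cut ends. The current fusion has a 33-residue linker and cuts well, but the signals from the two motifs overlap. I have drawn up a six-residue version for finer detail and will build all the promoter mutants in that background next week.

Build the mutants in your existing strain. MNase hangs from the repressor's terminus, which may be well away from the motif. If that end is a long flexible tail, trimming the linker will barely alter the overlap. If a domain holds it off the DNA, trimming could abolish cutting throughout your mutant series. The evidence covers few factors, so test the short version beside the long one if you wish, checking calcium-dependent smearing before deriving anything from it.

To separate the sites:

1. Sample 10–60 seconds after adding calcium and choose the best signal over background at known targets.
2. Multiply per-base end counts by genome size divided by mapped fragments, then subtract equally normalised free MNase counts.
3. Average around strong, isolated motifs in the same orientation. This shows which peaks one bound repressor produces.
4. Mutate each motif separately, then both. Cooperativity is supported if mutating one also reduces the signal assigned to the other, beyond removing its own overlapping peaks.

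If the profiles remain inseparable, try tagging the N-terminus with the long linker.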